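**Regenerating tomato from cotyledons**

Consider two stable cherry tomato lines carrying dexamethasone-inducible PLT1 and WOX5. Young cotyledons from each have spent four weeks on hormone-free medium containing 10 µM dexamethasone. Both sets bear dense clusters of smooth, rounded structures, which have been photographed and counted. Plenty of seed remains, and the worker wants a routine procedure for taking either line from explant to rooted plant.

The routine should confine induction to a small patch. Tomato structures raised on 10 µM dexamethasone medium are abundant but remain globular, whereas the few induced by a loaded bead can complete development.

Form beads by dropping 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Equilibrate them for more than an hour in liquid Murashige and Skoog medium (with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8), then again with 10 µM dexamethasone added. Set a bead on the adaxial face of each fresh cotyledon, on plates lacking both hormones and inducer. Two hours of loading and a single bead, kept until embryos emerge, are provisional choices.

Embryos appear in about a month. Detach them at the cotyledonary stage and culture them without dexamethasone. Shoots take around eleven weeks from induction.

Conversion rates have not been measured, so include solvent-only beads and a few explants on inducing medium. Compare treatments by cotyledonary embryos and rooted plants per explant, since globule counts are misleading.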